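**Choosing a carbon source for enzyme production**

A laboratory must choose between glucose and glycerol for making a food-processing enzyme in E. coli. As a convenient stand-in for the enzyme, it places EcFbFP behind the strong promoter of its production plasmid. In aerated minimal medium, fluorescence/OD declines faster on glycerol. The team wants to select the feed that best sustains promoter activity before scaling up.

These curves cannot settle the choice. Strongly expressed EcFbFP and PpFbFP can lose fluorescence per biomass under a steady promoter, particularly on glycerol. Reporter degradation is partly responsible, while limited flavin supply remains a hypothesis. The enzyme may share neither problem, so a suitable feed could be rejected needlessly.

The essential step is to repeat the comparison with better reporters. Substitute iLOV, and prepare a YFP reference with an identical promoter, vector and host. Grow both with aeration on each feed at several induction levels.

For every culture, calculate c by subtracting the fluorescence/OD of nonexpressing cells from its own ratio. Within exponential growth, obtain μ as the time slope of ln(OD) and s as that of ln(c). Compare feeds, within each reporter, using net production per biomass, c(μ + s). This allows for the greater accumulation of signal in slowly growing cells.

Count a decline against glycerol only when YFP reproduces it. Knowledge of this artifact rests on one strain and short growth windows, so confirm the final choice by assaying the enzyme itself.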